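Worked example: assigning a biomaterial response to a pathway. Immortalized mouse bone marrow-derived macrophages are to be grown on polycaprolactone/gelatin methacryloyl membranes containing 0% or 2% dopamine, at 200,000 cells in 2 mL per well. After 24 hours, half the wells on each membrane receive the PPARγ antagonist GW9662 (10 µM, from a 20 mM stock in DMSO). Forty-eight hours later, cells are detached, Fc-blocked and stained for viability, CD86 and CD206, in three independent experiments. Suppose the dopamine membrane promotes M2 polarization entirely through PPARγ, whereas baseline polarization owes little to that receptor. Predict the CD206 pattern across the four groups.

CD206 will be high on the 2% dopamine membrane without antagonist, and will fall to or near baseline on that membrane with GW9662. Both 0% dopamine groups will sit at baseline, with little difference between them.

The dopamine-driven increase depends entirely on PPARγ, so blocking the receptor removes it. Some CD206 made during the first 24 hours may linger, but 48 hours of inhibition allows substantial turnover and dilution by cell division. On the 0% membrane, there is little PPARγ-dependent expression to remove.

Could the DMSO delivered with the antagonist account for the fall? Diluting 20 mM to 10 µM is a 2,000-fold dilution, giving 1 µL per 2 mL well, or 0.05%. That is half the 0.1% routinely used with macrophages and too little to be expected to shift polarization appreciably. The treated wells on both membranes also receive the same amount, so a general solvent effect would appear on both.

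The signature of PPARγ dependence is thus one high group and three low ones, with GW9662 closing the gap between the membranes.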